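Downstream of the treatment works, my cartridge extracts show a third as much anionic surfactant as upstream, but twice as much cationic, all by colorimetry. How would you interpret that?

My best bet is that anionics have fallen, and that some or all of the cationic increase is unmasking. Anionics in an extract suppress the cationic test, probably by pairing with cationics and blocking the dye. With less anionic present, the same amount of cationic can read higher, and both sites may still read low.

A real increase is also plausible, since effluent can carry quats while diluting anionics from upstream sources. Extra quats could themselves depress a methylene blue anionic reading, though ethyl violet with sodium sulfate is fairly tolerant. Different cartridge recoveries in the two waters are a third possibility.

For a quick check, add the same CTAB spike to both extracts. Poorer recovery upstream points to masking. Then pass portions in methanol through a strong anion exchanger, evaporate the flow-through and repeat the cationic assay with a blank. If the sites converge, masking explains the difference. If the gap persists, and spikes added before extraction recover similarly, it is probably real. Cation exchange gives the equivalent check on the anionics.

If you use C18 followed by graphitized carbon, assay the eluates separately and add the amounts afterwards, since pooling remixes classes that the cartridges partly separate. Next time, sample the effluent too, and repeat on several days. Until then, report the results as dye-active substances, and get LC-MS confirmation before attributing an increase to the works.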